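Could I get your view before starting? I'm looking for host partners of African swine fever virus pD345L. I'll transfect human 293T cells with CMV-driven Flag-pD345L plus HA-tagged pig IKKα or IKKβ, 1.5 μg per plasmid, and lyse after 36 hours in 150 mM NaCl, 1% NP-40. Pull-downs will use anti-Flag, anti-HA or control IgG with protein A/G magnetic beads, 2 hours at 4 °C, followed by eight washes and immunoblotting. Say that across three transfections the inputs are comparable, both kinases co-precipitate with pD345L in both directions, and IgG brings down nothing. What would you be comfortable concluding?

Let's start with what a complex has to survive. We have two hours of binding and eight washes, perhaps 20–40 minutes of washing in all. A complex with a half-life of a minute would essentially vanish, whereas one lasting tens of minutes would remain detectable. Recovery in both directions, with clean IgG controls, therefore points to a reasonably stable association. The kinases, at about 85 kDa, and pD345L, at about 40 kDa, should also be distinguishable from antibody chains at 50 and 25 kDa.

Could overexpression create that association? We might have roughly a million copies of each protein in a 2 pL cell, approaching 1 µM, against perhaps tens of nanomolar for native IKK. That could populate a weak interaction. But lysis dilutes everything roughly fifty- to a hundredfold, and washing removes the free partners, so a merely fleeting contact would mostly be lost. The kinases have the pig sequence, and viral proteins can be abundant during infection. Overexpression limits what we can say about infected macrophages, but it is unlikely to explain away the binding.

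Could something bridge the pair? Human IKKα, IKKβ and NEMO can assemble with the pig kinases. The transfected proteins probably outnumber them tenfold or more, but a blot can detect recovery of just a few percent of input. Bridging is therefore plausible, and we cannot claim that each kinase touches pD345L independently.

We can comfortably conclude that pD345L associates with both pig IKKα and pig IKKβ when co-expressed in 293T cells, making the IKK complex a good candidate host target. The plan is sound for that purpose, and single-plasmid samples would be a cheap confirmation of tag specificity. Direct binding would need purified proteins, relevance to infection would need endogenous co-precipitation from pig macrophages, and any effect on kinase activity would need a functional assay.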